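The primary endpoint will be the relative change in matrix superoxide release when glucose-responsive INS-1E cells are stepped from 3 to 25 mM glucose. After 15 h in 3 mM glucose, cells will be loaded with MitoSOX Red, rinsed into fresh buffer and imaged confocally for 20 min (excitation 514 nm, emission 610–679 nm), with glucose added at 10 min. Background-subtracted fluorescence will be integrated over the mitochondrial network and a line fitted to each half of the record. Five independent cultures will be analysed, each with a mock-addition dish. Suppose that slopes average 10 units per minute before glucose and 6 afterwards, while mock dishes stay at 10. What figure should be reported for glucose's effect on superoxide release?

The result will be reported as a 40% decrease in matrix superoxide release, as indexed by the MitoSOX oxidation rate, or 0.60 of the rate at 3 mM glucose.

Oxidized probe accumulates, so the slope represents the rate. The after-to-before ratio is 6/10 with glucose and 10/10 with mock addition, leaving 0.60 after correction. The steady mock slope argues against probe exhaustion, bleaching or the addition itself as the cause.

Glucose also depolarizes the plasma membrane, which would matter if the cationic probe were still being taken up from the bath. Here, loading is finished and the external probe removed before glucose arrives. Most of the remaining probe is held in the matrix, and glucose hyperpolarizes the mitochondria, favouring its retention. Leakage sufficient to cut the rate by 40% within minutes is therefore unlikely.

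Each culture's slope ratio will be divided by that of its own mock dish, and the mean will be given with a 95% confidence interval across the five cultures.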